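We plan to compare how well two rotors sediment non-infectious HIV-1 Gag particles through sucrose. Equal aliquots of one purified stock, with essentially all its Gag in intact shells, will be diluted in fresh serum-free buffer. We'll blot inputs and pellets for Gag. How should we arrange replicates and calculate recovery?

**Best answer**

Serum proteins distorting the gel would be the usual concern, but your buffer has none.

You are equating a sediment with one component, which overcounts whenever other contributors come down too. Seaweed chemists overestimate alginate that way by weighing mixed calcium precipitates. Similarly, cells expressing defective Gag can yield a strong pellet band without particles, probably by shedding membrane, so assembly claims need electron microscopy.

That error requires a source of Gag outside particles. Your stock has essentially none, and there are no cells to supply more.

Use the blot as planned. Start with three separate runs per rotor, pairing the rotors by day. Load each pellet beside its input within the linear range, correct for the fractions loaded, and report 100 × pellet ÷ input.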